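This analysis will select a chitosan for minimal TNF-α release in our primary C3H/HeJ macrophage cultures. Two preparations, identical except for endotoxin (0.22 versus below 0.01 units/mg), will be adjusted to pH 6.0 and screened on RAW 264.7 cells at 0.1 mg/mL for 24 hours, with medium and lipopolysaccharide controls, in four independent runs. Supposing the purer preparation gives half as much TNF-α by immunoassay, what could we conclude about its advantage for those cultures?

We could conclude that the purer preparation elicits less TNF-α from RAW 264.7 cells, but we should not expect that advantage to carry over to our C3H/HeJ cultures. The two preparations will probably perform about equally there.

A cell line is often a reasonable stand-in for primary macrophages, provided both can sense whatever distinguishes the test materials. Here the only difference is endotoxin, which is detected through TLR4. RAW 264.7 cells have a functional receptor, whereas C3H/HeJ mice carry a mutation in its signalling domain that leaves their macrophages almost unresponsive to purified lipopolysaccharide. The screen would therefore rank the preparations through a pathway that our target cells cannot use.

The dose strengthens this expectation. At 0.1 mg/mL, the less pure chitosan supplies 0.022 endotoxin units/mL, or roughly 2 pg/mL, against less than 0.001 units/mL for the purer one. That is near the lower limit of response even for sensitive macrophages, and far below anything likely to stimulate C3H/HeJ cells. Any TNF-α induced by the chitosan itself through other pathways should be the same for both preparations. Four independent runs would establish that the RAW result is repeatable, but would not make it transferable.

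The selection will therefore be made by testing both preparations directly on C3H/HeJ macrophages from several mice, at the same concentration, pH and exposure time, with viability measured alongside TNF-α. Controls will be medium, ultrapure lipopolysaccharide, which should give essentially no response, and a TLR2 agonist such as Pam3CSK4, which will confirm that the cells can release TNF-α. If the preparations match, as expected, either is suitable and cost or supply can decide. If the purer one still gives less, we will choose it, and the likely explanation will be an unmeasured difference such as accompanying bacterial lipoprotein.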